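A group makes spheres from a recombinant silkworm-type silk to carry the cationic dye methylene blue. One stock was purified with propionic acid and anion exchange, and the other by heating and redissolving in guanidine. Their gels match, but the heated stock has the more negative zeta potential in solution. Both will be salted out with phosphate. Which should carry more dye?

Dye binds what a sphere exposes. Exposure depends on packing, packing depends on folding, and purification can alter folding. Solution charge may therefore rank the stocks backward. Acid-extracted silk that never meets guanidine can start less negative, yet form spheres about twice as negative that hold more cationic cargo.

Evidence for this is limited to one silk, so assemble both stocks, measure sphere zeta potential in 10 mM NaCl, and compare dye uptake per milligram. Precipitating the stocks and redissolving them in guanidine thiocyanate can erase size and texture differences, but charge and uptake would need rechecking.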